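A sign that seems exclusive may be shared by things nobody thought to test. My reading today was on chickpea. Pink root nodules normally indicate symbiotic bacteria, but the hormone cytokinin can produce uninfected swellings that also turn pink, through an unknown pigment. Scoring by color then inflates infection, and it takes stained sections to establish what is inside.

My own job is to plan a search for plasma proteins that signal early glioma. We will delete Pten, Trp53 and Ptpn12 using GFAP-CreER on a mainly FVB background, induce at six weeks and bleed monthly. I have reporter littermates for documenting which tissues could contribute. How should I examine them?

I would be trusting one identifier under new conditions, and whatever else it selects will have its behavior credited to my intended cells. GFAP activity is my pink color, and a recombined nonglial cell is my uninfected swelling. Worse, mine could multiply, so I must find even rare ones. Otherwise I might advertise another tumor's proteins as glioma markers.

There is a known candidate. One GFAP-CreER line recombines in a few skin endothelial cells, enough for nearly universal angiosarcoma with this triple deletion, although Pten/Trp53 mice have no skin vascular lesions.

I will give reporters our exact induction, leave some uninduced, and include CD31 throughout, starting with head, limb and perianal skin. I'll locate vessels before viewing the reporter channel. To put labeling below about 0.1% at a site, I need 3,000 negative endothelial cells, spread across sections and mice.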